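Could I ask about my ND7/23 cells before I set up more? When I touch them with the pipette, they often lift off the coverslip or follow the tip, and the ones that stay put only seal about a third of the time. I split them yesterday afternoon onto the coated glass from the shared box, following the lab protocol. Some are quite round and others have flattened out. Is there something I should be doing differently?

My best bet is the coating. Cells that follow the pipette are poorly attached, which also makes sealing harder, and a shared box may be old or unevenly coated. Glass coated on only one side could also be upside down.

Make a fresh batch by covering clean coverslips with 0.1 mg/mL poly-D-lysine for an hour at room temperature, rinsing three times with sterile water and drying. Rinse well, because free polylysine is toxic. Plate the same suspension on fresh and shared glass and compare them the next day. If both are poor, add laminin at about 10 µg/mL over the polylysine for an hour or two at 37 °C.

The other likely cause is a harsh split. Use cultures at 70 to 80% confluence, keep trypsin brief or use Accutase, and pipette gently. Allowing 48 hours to attach can help, although longer processes worsen the clamp. If they still lift, thaw an earlier passage.

A mixture of round and flat cells is normal for ND7/23. Choose smooth, slightly spread ones that stay still when the perfusion runs. Approach from above with light positive pressure, stop when the resistance rises by about 0.2 to 0.5 MΩ, then release and apply gentle suction. If firmly attached cells also follow the tip or seal badly, check for pipette drift, and change coverslips after about an hour.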